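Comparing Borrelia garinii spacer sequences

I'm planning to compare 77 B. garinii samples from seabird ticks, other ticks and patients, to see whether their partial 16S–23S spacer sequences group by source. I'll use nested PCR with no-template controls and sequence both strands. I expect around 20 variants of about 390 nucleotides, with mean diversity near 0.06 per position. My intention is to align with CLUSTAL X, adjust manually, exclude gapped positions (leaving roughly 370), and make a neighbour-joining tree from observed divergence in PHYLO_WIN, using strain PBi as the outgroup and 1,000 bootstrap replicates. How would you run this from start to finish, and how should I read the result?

Let's start with the reads. We keep the two PCR rounds physically separate, carry blanks through both, and reconcile the strands. Ticks can carry several strains, so we clone or set aside mixed traces. We then align with source labels hidden, remove gapped columns and collapse identical sequences, keeping their counts and origins.

Could uncorrected divergence mislead us? At 0.06, a simple correction for repeated substitutions gives about 0.063, which is unlikely to disturb well-supported groups. Losing 20 gapped positions is also minor, since we retain roughly 22 differences per average pair, although variants differing only by indels will merge.

What about the root? PBi is now assigned to B. bavariensis, a very close relative, so it may not fall outside all our variants at this locus. That affects which lineage looks ancestral, but leaves the unrooted groupings readable. Adding B. afzelii would check it.

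So we can proceed as planned, building the neighbour-joining tree with 1,000 bootstraps, collapsing branches below roughly 70% and mapping source and location onto all 77 samples. We test association by shuffling source labels, within regions where possible, since seabird colonies also differ geographically. Supported groups dominated by one source indicate structure at this spacer, while variants shared across sources indicate overlapping lineages, without showing the direction of transmission. We should expect some clear clusters and weak deeper branches from 370 positions, and read poor support as unresolved relationships.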